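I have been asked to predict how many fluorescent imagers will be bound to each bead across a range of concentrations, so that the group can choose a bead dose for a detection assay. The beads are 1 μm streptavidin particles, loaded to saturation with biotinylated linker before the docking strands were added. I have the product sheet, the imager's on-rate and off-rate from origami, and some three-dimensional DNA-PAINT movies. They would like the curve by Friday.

The curve is simple: bound imagers per bead equal N × c/(c + K_d), where c is free imager concentration and K_d = k_off/k_on. Everything scales with N, so that is where my effort belongs. The sheet implies roughly 3 × 10⁵ strands, but this preparation may leave only 10² to 10³ usable sites. I could overpredict the signal a thousandfold, and a bulk DNA assay would not reveal accessibility. The shortfall is known from one product and its cause is untested, so I will measure N instead of applying a fixed discount.

1. I will confirm that the movies cover whole beads with HILO illumination and astigmatism, since TIRF sees only the bottom.
2. I want n = k_on × c × t near one. At 10⁶ M⁻¹ s⁻¹, 500 pM for 30 minutes gives 0.9. If I must record again, I will start there with 100 ms frames and dilute if spots overlap.
3. I will find beads by autofluorescence, isolate their clouds with DBSCAN, exclude misshapen ones, and note the fraction indistinguishable from background.
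4. I will merge localizations in consecutive frames into events, splitting groups farther apart than the mean lateral uncertainty. Simultaneous events would spoil whole-bead qPAINT dark times.
5. I will simulate different N with my binding rate and off-rate, then invert the relation to convert each bead's event count E into N. This handles unvisited and revisited sites, and should roughly match E/n.
6. I will check that N holds for half the movie and another concentration, and that noncomplementary beads give far fewer events. The density should also fall within the demonstrated range, up to about 2,000 sites per μm².

Then I will put the distribution of these origami-equivalent accessible sites into the curve. A slower true on-rate would lower the count without failing my checks, so the model must use the same on-rate that I used for counting.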